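How much of a fluorescence signal belongs to the label? I have been reading about brain imaging through a mouse's cleared skull. Running can brighten the image even with a calcium-insensitive protein, imitating neural activity. Blood absorbs the light, and constricting vessels possibly let more through.

In gels of silk and tissue matrix, rising fluorescence reports crosslinking. But the matrix's own glow sinks once the reagents are added, perhaps through oxidation, so a starting baseline makes crosslinking read low. In both cases, the specimen makes its own changing contribution.

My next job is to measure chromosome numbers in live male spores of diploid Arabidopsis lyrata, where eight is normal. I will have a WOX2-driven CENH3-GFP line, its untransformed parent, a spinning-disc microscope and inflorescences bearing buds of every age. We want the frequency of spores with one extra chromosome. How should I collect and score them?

My specimen changes too, with development standing in for running or reaction time. Its counterpart to blood and matrix may be the green autofluorescent dot seen in A. thaliana meiocytes, tetrads and young microspores. That could turn eight into nine or, before labelling begins, be the only dot. Unlike those continuous backgrounds, it disappears, at the mid-uninucleate stage, so I may be able to avoid it altogether.

Findings in thaliana are mixed, and I can't assume its timetable for lyrata. I'll image both lines across bud ages at identical settings, looking for an empty control and clear reporter dots. My first candidate is the late uninucleate spore, where thaliana has WOX2 signal in a single decondensed nucleus. If that holds, I'll count whole-nucleus stacks, excluding dividing cells with doublets.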